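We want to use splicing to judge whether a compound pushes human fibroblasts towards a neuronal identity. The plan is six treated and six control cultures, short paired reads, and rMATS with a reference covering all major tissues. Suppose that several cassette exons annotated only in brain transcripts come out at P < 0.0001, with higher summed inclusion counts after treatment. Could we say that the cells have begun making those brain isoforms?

Best answer: Your claim is that something exists, but its description would come from a database, and your statistic measures only change. Wherever a listed structure partly coincides with another that is present, the two kinds of evidence can be confused. The absent structure probably gets credited with its neighbour's signal, although that explanation hasn't been tested.

Imagine that a fibroblast transcript uses the upstream junction of a "brain" exon and then ends, never joining the downstream exon. If treatment increases that transcript, summed inclusion counts could rise without a single molecule following the full brain path. You would be announcing a change of identity on the strength of a fibroblast RNA.

That result alone wouldn't justify the claim. Annotated but unexpressed isoforms give rMATS more events to test, which can add real discoveries and absent structures to the significant list, and a tiny P value doesn't tell you which you have. Verify inclusion and skipping separately for each exon. The best evidence would be long reads from your cultures containing each whole path. Otherwise, look for split reads across the upstream inclusion junction, the downstream inclusion junction and the skipping junction, counted individually. Pool treated and control cultures, since a true induced path may occur in only one group. Junction support isn't a validated filter, so finish with RT-PCR from the flanking exons, and sequence the products.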